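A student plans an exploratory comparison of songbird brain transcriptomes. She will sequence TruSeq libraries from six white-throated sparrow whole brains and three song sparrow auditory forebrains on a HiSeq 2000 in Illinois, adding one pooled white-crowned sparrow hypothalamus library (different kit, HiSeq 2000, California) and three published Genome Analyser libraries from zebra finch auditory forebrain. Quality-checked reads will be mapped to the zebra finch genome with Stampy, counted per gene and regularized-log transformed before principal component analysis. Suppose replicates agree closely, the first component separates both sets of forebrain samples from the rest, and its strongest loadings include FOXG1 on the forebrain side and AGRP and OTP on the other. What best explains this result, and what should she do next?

The obvious reading is that the first component reflects brain region. FOXG1 marks the telencephalon, which includes the auditory forebrain, while AGRP and OTP are characteristic of the hypothalamus. Whole brains contain hypothalamus and other non-telencephalic tissue that the forebrain dissections exclude, so they can reasonably fall on the same side as the hypothalamic library.

Processing could undo this reading, since kits, instruments and facilities all affect counts. For it to explain the component, however, the separation would need to follow those differences, and it cuts across them. Song sparrow forebrain shares its kit, platform and facility with the whole brains, yet groups with zebra finch forebrain sequenced separately on an older instrument. The whole brains, in turn, lie with a library made using another kit in California. Nor does relatedness or mapping efficiency fit, because the song sparrow joins the zebra finch instead of the other sparrows. A technical effect would also have no reason to sort known regional markers in the anatomically correct directions.

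She should next examine the wider set of loadings, check further regional markers and run a functional enrichment analysis to describe the genes distinguishing auditory forebrain, treating the single hypothalamic pool descriptively. Processing may contribute to the remaining variation, but the main separation is best explained by anatomy, with auditory forebrain sharing an expression signature across the two species.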